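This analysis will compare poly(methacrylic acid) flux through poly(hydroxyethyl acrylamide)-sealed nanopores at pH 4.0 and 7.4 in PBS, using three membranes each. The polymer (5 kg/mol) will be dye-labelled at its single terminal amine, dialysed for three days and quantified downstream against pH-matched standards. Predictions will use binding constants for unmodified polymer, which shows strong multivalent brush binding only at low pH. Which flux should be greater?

The measured signal begins with one dye on a chain of roughly 58 methacrylic acid units. That dye could add a hydrophobic contact or alter the local charge. To reverse the comparison, however, it would have to cancel many cooperative hydrogen bonds at pH 4.0 or pull a highly charged chain into the brush at pH 7.4. One ordinary end label is unlikely to do either, although it may shift the binding constants somewhat.

During dialysis, free dye and some shorter chains leave. Residual dye could cross the brush and inflate a small polymer flux, but three days with buffer changes should leave little. Unlabelled chains go unseen but behave similarly, and the pH-matched standards correct for changes in dye brightness downstream.

At the membrane, PMAA at pH 7.4 is ionized, gains little from contact with the brush and is largely excluded. At pH 4.0 it is mostly protonated and partitions into the brush through hydrogen bonding. Some could remain there instead of reaching the receiver, but trapping would have to offset the large gain in entry. Individual hydrogen bonds exchange rapidly, allowing a short chain to move while remaining bound overall, and the small brush volume should fill, producing mainly an initial lag.

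The flux should therefore be greater at pH 4.0, with little passage at pH 7.4. The comparison should use steady slopes after any lag, treating predictions from the unmodified polymer as approximate in magnitude.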